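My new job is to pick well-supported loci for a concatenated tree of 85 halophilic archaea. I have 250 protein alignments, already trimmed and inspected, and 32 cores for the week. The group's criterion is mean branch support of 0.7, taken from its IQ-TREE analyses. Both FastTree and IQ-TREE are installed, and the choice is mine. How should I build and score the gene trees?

Misalignment is the standard fear, but the trimming and inspection cover that. More relevant is that I'm inheriting a criterion while being free to change how the quantity is estimated. A boundary drawn for one estimator can land almost anywhere in another's distribution.

On nucleotide loci from close bacterial relatives, FastTree's supports are much higher than IQ-TREE's, probably through poorer model fit, and hardly anything fails at 0.7. For archaeal proteins that is only a suspicion, but if it holds I'd be calling an almost unselected set well supported.

I can't assume the cutoff travels, so I'll stay with IQ-TREE: `-m MFP -fast -alrt 1000 -T 1`, one alignment per core. Each score will be the mean internal support, zeros counted, over 100. If protein model selection drags, I'll restrict it with `-mset`. Before resorting to FastTree, I'd score about 50 loci in both, look for a cutoff giving matching decisions, and test it on a fresh batch.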